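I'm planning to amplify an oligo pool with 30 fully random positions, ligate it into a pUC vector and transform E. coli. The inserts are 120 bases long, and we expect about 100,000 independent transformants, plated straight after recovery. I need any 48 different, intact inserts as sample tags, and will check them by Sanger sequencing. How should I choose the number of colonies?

You are drawing from a mixture after copying it, which can leave some sequences badly underrepresented. In transposon mapping, for instance, real insertion junctions go unseen, probably because they amplify or align poorly. Cloning can likewise deplete oligo designs, making coverage forecasts from amplicon reads too hopeful.

That hurts when particular designs, or most of a set, must be recovered. You will accept any 48 from an enormous library. With so many independent transformants, nearly every pick should be new, and one tag is as useful as another.

Use the ordinary calculation: divide 48 by the usable fraction you normally get. At 80%, that means 60 colonies, so pick about 72 for a margin. Sequence them as planned and keep the first 48 distinct, intact tags.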